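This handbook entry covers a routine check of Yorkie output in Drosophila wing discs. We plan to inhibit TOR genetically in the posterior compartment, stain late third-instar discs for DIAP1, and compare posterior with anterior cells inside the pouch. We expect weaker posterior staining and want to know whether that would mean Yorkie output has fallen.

1. Confirm the direction of the TOR change, because it determines what DIAP1 can tell you. Abnormally high TOR lowers DIAP1 without detectably changing Yorkie transcriptional reporters, so it calls for several knockdown-validated reporters. This cross only inhibits TOR, and in the pouch DIAP1 then falls together with the reporters. The ordinary stain is suitable.

2. Raise, fix and stain driver-only controls alongside the experimental larvae, so that handling differences cannot pass for an effect.

3. Outline the pouch and mark the compartment boundary. Exclude hinge and body wall, where the low-TOR response is not evident.

4. Image without saturation, subtract background, and divide posterior by anterior DIAP1 intensity for each disc. Compare the ratios with the controls to allow for natural differences between compartments.

5. Keep DIAP1 as the readout. Yorkie localization and phosphorylation would be poor substitutes, since both suggest activation under low TOR even as targets decline.

6. Record a reproducible drop in the ratio as reduced Yorkie output in the pouch.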